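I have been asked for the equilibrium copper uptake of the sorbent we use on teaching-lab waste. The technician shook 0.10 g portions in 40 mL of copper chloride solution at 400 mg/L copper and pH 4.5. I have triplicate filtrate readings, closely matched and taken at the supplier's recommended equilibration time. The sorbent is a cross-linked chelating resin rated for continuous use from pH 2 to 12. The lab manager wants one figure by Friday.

Most people would simply calculate q = (C₀ − Cₜ)V/m, the concentration drop times volume over dry mass. That can overstate equilibrium when a solid such as ZIF-8 transforms in solution and releases captured copper. Reports of this are mixed, so with such a solid I would check later samples. My resin, however, binds copper strongly and is well within its stable pH range, so that cause is absent. I will do the usual calculation and report the mean, standard deviation and test conditions.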